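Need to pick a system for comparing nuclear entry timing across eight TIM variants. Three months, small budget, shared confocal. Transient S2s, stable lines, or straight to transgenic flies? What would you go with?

I'd go with transient S2 transfections. Eight variants plus wild type fit into one experiment, and fixed coverslips can wait for confocal slots. Stable lines would spend a month or so in selection, and flies would take most of your three months just to reach the right genotypes.

Put the TIM variants, with identical fluorescent tags, under an inducible promoter so that you have a time zero. Metallothionein with 500 µM copper sulfate is convenient and avoids heat shock. Cotransfect PER at a fixed 1:1 ratio, since TIM's nuclear accumulation depends on it, and induce about 24 hours later. Split each transfection across all its time points so that differences in transfection efficiency don't look like differences in timing.

Allow a month for cloning, and pilot wild type meanwhile, fixing every two hours from 2 to 12 hours, plus a 24-hour sample. Run the pilot with and without constitutively expressed, full-length importin α1. It imports TIM, and some S2 sublines seem to have too little, which could mask differences between variants. If it makes entry earlier or more complete, add a fixed amount throughout and sample earlier. Recheck normal-looking variants without it, since excess might hide a subtle defect.

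Then choose five times spanning the rise and run three independent transfections, each including wild type. That makes 135 samples, so multiwell slides are worth having. Add tagged PER without TIM as a cytoplasmic control, since TIM alone can partly enter with extra importin, and coat the glass with concanavalin A to flatten the cells.

Score about 100 cells per sample blind, within a fixed brightness range, and compare both the plateau and the time taken to reach half of it, treating each transfection as one replicate. Widefield with DAPI is usually enough, leaving the confocal for confirmation. Check protein levels on a blot too, because an unstable variant can simply look late.

Stable pools become worthwhile if transfection is too inefficient or variable, and live imaging of your best two variants can resolve shifts smaller than your sampling interval. Flies are the right choice if you need to claim something about circadian timing, as S2 cells have no running clock. In that case, send the top one or two for injection as a follow-up.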